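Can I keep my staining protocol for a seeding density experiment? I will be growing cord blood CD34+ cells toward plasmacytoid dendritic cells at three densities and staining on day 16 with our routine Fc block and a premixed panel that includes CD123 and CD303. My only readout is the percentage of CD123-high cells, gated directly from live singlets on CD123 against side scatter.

Yes, keep your protocol. These cultures need more thorough blocking when pDCs are counted as CD123+ CD303+, because CD123-intermediate cells pick up CD303 antibody nonspecifically and get included. Your gates never use CD303, so that staining cannot add cells to your count, and a comparison of blockers is unnecessary here. Compensate as usual, hold the CD123-high boundary constant across the three densities, and label the result as CD123-high frequency among live cells. Run the experiment as planned.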